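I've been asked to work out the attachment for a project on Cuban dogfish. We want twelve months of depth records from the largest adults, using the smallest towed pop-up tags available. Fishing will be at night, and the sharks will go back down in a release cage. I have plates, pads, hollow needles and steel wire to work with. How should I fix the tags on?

Whatever I build will be tugged at every tailbeat for a year. Its strength on the first day tells me little, because a slender fastener under constant tension can wander through soft tissue without anything breaking.

Here that would be steel wire moving through back muscle. It happens in spurdog, probably from drag, and can free the whole harness in six or seven months. I can't carry that timing over to a smaller, untested species, but I suspect muscle alone would leave us with truncated records too.

The spurdog remedy is to mount the plates far enough forward for the leading wire to run through the cartilage where the first dorsal spine begins. My first job is therefore to dissect an adult carcass and see whether there is enough cartilage, with safe clearance from the hard spine and vertebrae. If so, I'll put the front wire there and the rear one through muscle, a hole spacing behind. I'll start with a few animals and examine any recaptures, whose wires should still lie where I put them.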